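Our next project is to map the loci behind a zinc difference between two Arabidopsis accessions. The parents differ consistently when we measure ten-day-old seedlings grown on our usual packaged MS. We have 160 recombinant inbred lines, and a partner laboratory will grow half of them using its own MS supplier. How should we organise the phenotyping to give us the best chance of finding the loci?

Establish which medium produces the parental difference before growing the population. Packaged MS may depart from the published recipe by including citrate, at 50 µM for example. That can cut seedling iron and create genotype differences in zinc. Your laboratories could end up mapping different traits, and subtracting a site mean cannot repair responses that vary among lines.

Ask both suppliers for all ingredients, including stabilisers. Then make standard MS from single salts and grow the parents with 0, 50 and 100 µM citrate, beside both products. Hold the pH at 5.7 and collect at least three pools of roughly 200 seedlings per combination on day 10. Examine the parental ratios for zinc and iron, and test for an accession-by-citrate interaction. This pilot matters because evidence from a single mutant may not extend to accessions.

If the ratio is stable, map on the citrate-free recipe at both sites. If the difference requires citrate, add the same stated dose at both, and describe the loci as detected under that condition. Include the parents in every run.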